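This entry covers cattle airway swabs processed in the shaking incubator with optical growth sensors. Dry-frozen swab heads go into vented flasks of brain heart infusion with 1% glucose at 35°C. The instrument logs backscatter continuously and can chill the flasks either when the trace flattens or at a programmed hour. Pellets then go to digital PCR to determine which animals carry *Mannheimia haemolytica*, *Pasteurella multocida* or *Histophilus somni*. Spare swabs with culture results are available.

1. Program the hour from each species' curve in culture-positive swabs, because backscatter can flatten while minority targets are still multiplying.
2. Build those curves by digital PCR at 0, 8, 10, 12, 14 and 16 hours. Graph culture-negatives separately, since pooling hides uncommon targets.
3. Include *H. somni*, which can increase here without its customary CO₂ and supplements.
4. Chill when the targets are jointly highest and distinct from negatives. Expect roughly 14 hours, but trust your own curves, as that figure has limited support.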